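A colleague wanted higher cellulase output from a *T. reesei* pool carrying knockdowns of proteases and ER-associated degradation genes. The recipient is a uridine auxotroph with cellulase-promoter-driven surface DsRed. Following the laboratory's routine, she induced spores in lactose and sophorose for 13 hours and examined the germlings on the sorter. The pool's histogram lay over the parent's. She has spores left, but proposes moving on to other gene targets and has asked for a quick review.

Repeat the screen on mycelium induced for about 72 hours, converted to protoplasts, before dropping these targets. Protein degradation probably limits output only once secretion is heavy, so matching germling histograms do not show that the pool lacks improved clones. Protoplasting lets the older culture pass the nozzle, and it leaves sortable DsRed fluorescence even though the reporter is surface-displayed.

1. Grow fresh spores for 24 hours at 28 °C in minimal medium with 2% glucose. Carry the parent through every step alongside the pool.
2. Pass one-tenth volume into minimal medium containing 2% microcrystalline cellulose, and shake for 72 hours at 160 rpm.
3. Harvest the hyphae. Incubate them at 30 °C in osmotically stabilized buffer with 10 mg/mL lysing enzymes and 1 mg/mL cellulase until protoplasts are plentiful.
4. Filter away cellulose and undigested hyphae, hold the cells in about 1 M sorbitol, and set a low sorting pressure.
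5. Look for a bright tail extending past the parent. If none appears, try a later harvest.
6. Deposit the brightest cells singly into minimal medium with 2% glucose and 1 M sorbitol. Expect to lose about two-thirds, so collect triple the number wanted.
7. Regenerate with gentle shaking for 96 hours at 28 °C, then put 10 µL on potato dextrose agar to sporulate.
8. Measure endoglucanase in flasks around day five of induction. Divide by mycelial protein, since leftover cellulose distorts dry weight.

Use a marker-matched parent in those flasks, because the auxotroph may underproduce and flatter every transformant. Include randomly chosen transformants too, as enrichment over random picking has not been established.

The evidence for this approach is limited. The benefit could partly reflect the different inducer or cell form, and 72 hours is only a starting point. Where the remaining fluorescence resides is also unknown, so call a clone a hypersecretor only after the enzyme assay.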